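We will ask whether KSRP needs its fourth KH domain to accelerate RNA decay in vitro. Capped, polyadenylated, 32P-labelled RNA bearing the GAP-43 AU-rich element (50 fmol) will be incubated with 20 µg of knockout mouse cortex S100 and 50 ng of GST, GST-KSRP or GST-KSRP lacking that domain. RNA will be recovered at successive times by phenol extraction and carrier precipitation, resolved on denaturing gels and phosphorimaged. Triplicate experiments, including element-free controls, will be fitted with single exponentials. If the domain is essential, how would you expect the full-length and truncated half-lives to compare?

The comparison depends on added KSRP being able to occupy the RNA and recruit the extract's decay enzymes. At roughly 100 kDa, 50 ng of fusion protein is about 0.5 pmol, a tenfold excess over substrate. The truncation changes that molar dose only slightly, and the knockout extract supplies no endogenous KSRP to mask a defect.

One risk is that background nucleases or other AU-rich element binding proteins degrade the RNA so quickly that KSRP adds little. This would require basal decay to be much faster than the KSRP-dependent route. The cap and poly(A) tail protect against general exonuclease attack, and the GST and element-free reactions measure the background directly, so it is unlikely to hide the effect. Deadenylation could also produce a short lag, but consistent quantification of the intact band should preserve the ranking of half-lives.

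If the fourth KH domain is essential, full-length KSRP should give a clearly shorter half-life, while the truncated protein should give a longer one close to that with GST alone. The RNA will still decay at the basal rate with the truncated protein. Element-free RNA should be relatively stable and similar with all three proteins. The fold difference cannot be predicted from the information given.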